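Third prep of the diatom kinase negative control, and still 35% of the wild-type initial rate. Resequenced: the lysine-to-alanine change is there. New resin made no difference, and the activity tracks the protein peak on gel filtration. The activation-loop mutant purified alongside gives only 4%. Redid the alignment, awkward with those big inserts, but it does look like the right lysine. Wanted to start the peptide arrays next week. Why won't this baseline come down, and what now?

Most likely, your kinase still works without that lysine. The alanine substitution takes most kinases to near background, but a divergent one, as your big inserts suggest this is, can keep substantial activity even when you have the right residue. Co-elution and the 4% activation-loop mutant both argue against contamination, so I'd skip a fourth prep.

Start the arrays next week using the activation-loop mutant as a low-activity control, with matched protein, ATP and exposure. Your rates predict about 25-fold contrast with it, against only threefold with the lysine mutant.

Meanwhile, in case the inserts have misled the alignment, check an AlphaFold model for the beta-3 lysine that pairs with the alpha-C glutamate, and for a nearby lysine that could substitute. Either way, change the catalytic-loop aspartate to asparagine or alanine, with the magnesium-binding aspartate as your fallback. Compare at equal protein concentration, with no-enzyme and no-peptide blanks, since ADP-based assays also count ATP hydrolysis. Then confirm array hits in solution against whichever well-behaved mutant measures closest to background.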